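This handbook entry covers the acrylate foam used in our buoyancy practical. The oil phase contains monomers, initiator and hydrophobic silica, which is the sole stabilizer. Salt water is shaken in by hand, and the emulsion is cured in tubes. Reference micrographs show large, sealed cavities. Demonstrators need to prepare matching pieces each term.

1. Review the ingredients. Opening pores with particles plus a little surfactant calls for adding monomer-diluted surfactant before the last water portion, since premixing can destabilize the emulsion and final addition can leave pores shut. That advice has mixed support and needs checking wherever used. This recipe has no surfactant to schedule, so proceed normally.
2. Disperse the silica in the oil first, so it can coat droplets as they form.
3. Shake in the water portionwise, so each addition is fully incorporated.
4. Cure and inspect a fracture, because sealed cavities are the goal.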